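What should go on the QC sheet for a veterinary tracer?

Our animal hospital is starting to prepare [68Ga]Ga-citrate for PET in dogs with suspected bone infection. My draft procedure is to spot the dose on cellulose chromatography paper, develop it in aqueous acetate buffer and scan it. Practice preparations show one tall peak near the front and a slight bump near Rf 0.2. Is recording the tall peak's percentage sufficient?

I would change the strip first. That bump may be only part of your unlabelled gallium, because cellulose in aqueous acetate can send another part to Rf 0.95, directly beneath the citrate. The dose then looks purer than it is, however you place the integration limits.

Use iTLC-SG, with 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Unlabelled gallium should remain around Rf 0.1 while the citrate travels to about 0.9.

Not every laboratory sees the splitting, so run plain generator eluate on both supports yourself. Accept the new system only if eluate gives one peak near the origin and nothing where a separate product strip peaks.

For each dose, divide the scan around Rf 0.5, correct for background and decay, and record 100 × upper counts / total counts. The customary requirement is above 95%.

Also develop an iTLC-SG strip in acid-citrate-dextrose solution A and record the percentage left at the origin as colloid. Do not deduct it from purity, since the acetate strip already counts it as impurity.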